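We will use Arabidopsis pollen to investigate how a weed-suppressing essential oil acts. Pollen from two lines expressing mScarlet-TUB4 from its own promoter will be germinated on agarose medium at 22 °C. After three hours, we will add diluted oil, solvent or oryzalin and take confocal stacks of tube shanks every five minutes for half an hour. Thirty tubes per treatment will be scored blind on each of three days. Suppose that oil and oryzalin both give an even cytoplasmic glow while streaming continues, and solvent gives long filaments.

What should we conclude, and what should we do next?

An even glow replacing filaments is what tagged tubulin should produce when released from microtubules, and the controls make that reading persuasive. Seven stacks could cause some bleaching, but bleaching would dim the signal, and the solvent tubes keep their filaments under the same exposure. Oil fluorescence bright enough to bury those filaments seems unlikely with the yellow-green excitation used for mScarlet. Two lines make an insertion artefact improbable, and ninety tubes per treatment over three days are ample for so stark a difference.

General poisoning also fits poorly. Streaming depends on actin and ATP, and an active tube turns over its ATP in seconds to minutes, so energy failure or serious membrane leakage should show well within half an hour. Continued streaming is expected when microtubules alone are lost, as the oryzalin tubes illustrate.

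The resemblance to oryzalin does not establish a shared target, however. The dilution is not given, but even 0.01% of a typical monoterpene oil is roughly 0.6 millimolar, whereas oryzalin works at around a micromolar or less. Evaporation and poor solubility will lower the real exposure, yet there is room for either a potent minor constituent binding tubulin or an abundant one acting through stress signalling. The images cannot separate these. The larger risk for the weed question is that seedlings might stop growing at doses that leave their microtubules intact.

I would conclude that the oil, at this dose, rapidly disassembles microtubules in pollen tube shanks without general cellular collapse, and I see no need for further pollen controls. Next, run one dilution series on seedlings carrying a root-expressed tubulin marker, in separately sealed plates, imaging within the first hour and measuring root growth over two days. Microtubule loss at the doses that first inhibit growth, followed by swollen root tips, would make this a strong candidate for how the oil suppresses weeds.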